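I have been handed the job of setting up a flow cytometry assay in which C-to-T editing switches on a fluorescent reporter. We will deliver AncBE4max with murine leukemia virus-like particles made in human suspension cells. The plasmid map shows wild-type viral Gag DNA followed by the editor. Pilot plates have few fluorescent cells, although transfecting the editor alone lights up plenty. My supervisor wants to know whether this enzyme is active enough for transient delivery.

Fluorescence reflects delivery as well as catalysis, so I cannot judge the enzyme yet. My transfection control omits Gag, whose native codons could be limiting the whole fusion. I will order that segment with human codons and unchanged amino acids, keeping the helper and everything else constant. Then I will make both versions together, measure editor per p30 by ELISA, and compare fluorescence across matched doses. Cargo might double, though I must verify that in our producers. If cargo and fluorescence climb together, the pilot was limited by supply.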